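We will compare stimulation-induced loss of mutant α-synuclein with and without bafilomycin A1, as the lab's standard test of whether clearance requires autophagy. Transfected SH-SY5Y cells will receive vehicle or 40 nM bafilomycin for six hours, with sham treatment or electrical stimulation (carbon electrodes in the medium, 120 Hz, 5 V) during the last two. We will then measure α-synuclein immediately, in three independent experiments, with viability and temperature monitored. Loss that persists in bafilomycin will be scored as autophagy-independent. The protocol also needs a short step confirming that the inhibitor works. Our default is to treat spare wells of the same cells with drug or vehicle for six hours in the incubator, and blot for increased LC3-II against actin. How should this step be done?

Your scoring rule needs bafilomycin to keep working during the last two hours, in wells containing live electrodes. Spare wells would show that the stock is active and that your cells respond to 40 nM, so the question is whether the electrodes could change that.

There is very little drug to lose. Assuming 2 mL per well, you have 80 pmol, or about 50 ng. At roughly a square nanometre per molecule, that would cover only half a square centimetre, and carbon can offer far more surface than this to a hydrophobic compound. In addition, 5 V can drive electrode reactions, depending on the waveform. Oxidising 80 pmol takes on the order of ten microcoulombs, whereas even 1 mA passes about seven coulombs in two hours. A tiny fraction of that charge, acting directly or through reactive chlorine or oxygen species, could destroy the dose. Diffusion covers a few millimetres in that time, and convection would reach further.

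The four-hour pretreatment offers some protection, because bafilomycin binds tightly and its effect reverses slowly. However, you cannot assume that the block will fully survive two hours of drug depletion and possible oxidation. Normal viability and temperature would not reveal a failure. If lysosomes reacidified, autophagic clearance could resume and you would score it as autophagy-independent.

Moving the LC3-II blot into the stimulated wells would not settle this. Four hours of accumulation could leave the band elevated even after the block lifted, and stimulation might raise LC3-II by itself. You need a readout of lysosomal state at the end of stimulation.

I would therefore replace the default with an acidification check in parallel wells covering all four conditions, using the same electrodes, volume and timing as the experiment. As stimulation ends, add LysoTracker briefly to the existing medium, without washing or adding fresh drug, and image the live cells at fixed settings. Both vehicle groups should show acidic puncta, which also confirms that the dye works in stimulated medium. Those puncta should be absent with bafilomycin in both sham and stimulated wells. Score persistent α-synuclein loss as autophagy-independent only if the stimulated bafilomycin wells remain suppressed, and treat the comparison as inconclusive if the puncta return.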